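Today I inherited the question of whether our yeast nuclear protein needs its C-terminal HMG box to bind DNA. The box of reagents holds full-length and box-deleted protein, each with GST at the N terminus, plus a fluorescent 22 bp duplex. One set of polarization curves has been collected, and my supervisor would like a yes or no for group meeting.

A protein can grip DNA through several surfaces. GST might block one without consequence until the HMG box is removed, so sharing a tag does not make this comparison fair. I will cut GST off both proteins, repurify them, and measure KD on 20, 40 and 60 bp duplexes, because length can also flip the answer. If KD(deleted)/KD(full-length) shifts beyond error after cleavage, I will trust the cleaved pair. The answer is yes only if the deletion abolishes binding with and without GST at every length.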